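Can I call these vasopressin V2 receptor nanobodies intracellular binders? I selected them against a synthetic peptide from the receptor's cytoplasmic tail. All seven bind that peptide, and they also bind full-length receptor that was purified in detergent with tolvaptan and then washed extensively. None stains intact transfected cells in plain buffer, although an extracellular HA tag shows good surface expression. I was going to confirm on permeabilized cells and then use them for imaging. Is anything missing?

A blank stain on ligand-free cells cannot, by itself, show which face of a receptor a nanobody binds. Clones selected against whole, detergent-purified receptor may recognize the outer pocket together with a drug, often the one used in purification. Such clones need screening with vehicle, that exact drug, and several other ligands before anyone calls them intracellular.

Yours, however, were selected on a cytoplasmic tail peptide and bind it alone. That antigen has no pocket, and tolvaptan played no part in the selection. Intact cells should be negative, and adding ligand cannot expose the tail to the outside. Go ahead with your plan.

1. Prepare receptor-expressing and receptor-negative cells. Stain the HA tag while they are intact so that you can identify cells with surface receptor.
2. Fix both populations, then permeabilize them with a mild agent such as saponin. Keep saponin in the later staining and wash buffers, because its effect is reversible. Run intact samples alongside.
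3. Add each nanobody, starting at 250 nM for an hour. Wash, apply your secondary reagent, and wash again.
4. Include a secondary-only sample, plus an antibody against a known cytoplasmic protein to show that permeabilization worked.
5. Compare HA-positive cells with identically treated receptor-negative cells. Permeabilization often raises background, so titrate the nanobody if the separation is poor.
6. Preincubate each positive clone with excess tail peptide, and separately with an unrelated peptide. Only the tail peptide should remove the signal.

A clone whose staining requires both receptor and permeabilization, and is blocked by the tail peptide, can be reported as an intracellular binder and tried in imaging. If one stays negative, consider whether fixation, phosphorylation, or a bound protein has masked its epitope. You don't need a ligand panel for this assignment.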